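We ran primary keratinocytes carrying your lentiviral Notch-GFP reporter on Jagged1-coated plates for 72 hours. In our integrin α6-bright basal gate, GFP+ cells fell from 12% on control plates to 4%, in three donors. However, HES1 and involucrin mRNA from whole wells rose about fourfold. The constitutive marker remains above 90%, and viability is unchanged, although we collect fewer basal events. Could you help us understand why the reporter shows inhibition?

Most likely Notch is activated, and the responding cells are leaving your gate. Notch drives keratinocyte differentiation and lowers integrin α6, which fits the higher HES1 and involucrin and fewer basal events.

1. Reanalyze all live, constitutive marker-positive cells, plotting GFP against α6. More GFP+ α6-dim cells on Jagged1 would support this, ideally as counts per well.
2. If they're missing, check recovery. Differentiating cells enlarge and detach, so widen the scatter gate and collect floating cells.
3. Repeat at 12, 24 and 48 hours, with and without 10 µM DAPT, since GFP may peak early. A rise blocked by DAPT supports Notch activation.

If GFP never rises anywhere, measure HES1 and GFP mRNA in sorted α6-bright and α6-dim cells to see whether the reporter is missing the response.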